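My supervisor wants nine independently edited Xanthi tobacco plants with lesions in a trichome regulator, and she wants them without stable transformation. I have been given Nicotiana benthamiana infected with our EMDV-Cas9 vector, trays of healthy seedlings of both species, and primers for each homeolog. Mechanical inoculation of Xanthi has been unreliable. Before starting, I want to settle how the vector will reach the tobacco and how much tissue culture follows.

The usual approach would be to graft a tobacco shoot onto N. benthamiana and trust the growing sink to pull virus upward. Its flaw is that tobacco in that position ends up with around a third of the editing it gets as a rootstock, possibly because less of it becomes infected.

So Xanthi will be my stock, with a few leaves and axillary buds left on, and a healthy N. benthamiana wedge will be my scion. Working in insect-proof containment, I will wait a week for the union to knit before rubbing infected sap on two scion leaves. A week after the tobacco shoots show systemic symptoms, I will sequence their young leaves. The orientation advantage is not widely tested, so some reciprocal grafts will serve as my check.

I also must not equate the indel read fraction with plant yield. Regeneration seems to favor uninfected cells, which roughly halves it. Leaves at 60% would predict 30% edited regenerants, and 9 / 0.30 is 30 plants. I will grow 45 from the best leaves and genotype every copy.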